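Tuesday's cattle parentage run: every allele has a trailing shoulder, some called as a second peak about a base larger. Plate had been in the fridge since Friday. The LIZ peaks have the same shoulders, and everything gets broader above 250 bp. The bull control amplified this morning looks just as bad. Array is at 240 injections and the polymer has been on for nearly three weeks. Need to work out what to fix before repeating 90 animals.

Change the polymer and buffers first, and hold off repeating any PCRs. LIZ never goes through PCR, so its shoulders put the fault in electrophoresis or loading, and the fresh control rules out fridge storage as the cause.

- Old polymer is likeliest, as resolution can fall off after a week or two on the instrument. Wash the pump, fit fresh polymer at room temperature, replace both buffers, clear bubbles and refill the array. Then inject LIZ alone in a fresh aliquot of Hi-Di.

- A worn array is next, and 240 injections is plenty. If LIZ still tails, replace it and run the spatial and spectral calibrations.

- Degraded formamide is less likely. Suspect it if fresh LIZ is sharp but the bull control's original well still looks bad on reinjection.

If a new array doesn't help, call service with the current and oven temperature logs.

Once LIZ is sharp through the largest fragments, run the bull control and a few animals, using about 1 µL of existing PCR product in 9 to 10 µL of fresh Hi-Di with LIZ, denatured for 3 minutes at 95 °C and chilled. If the bull matches his known genotype and the others are clean and in their bins, reload all 90 that way and discard Tuesday's calls. Keep the products frozen and dark meanwhile, since in some assays Taq adds a second untemplated base even in the fridge. If only Friday's products still show peaks one base too long, re-amplify a few to check before repeating the plate.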